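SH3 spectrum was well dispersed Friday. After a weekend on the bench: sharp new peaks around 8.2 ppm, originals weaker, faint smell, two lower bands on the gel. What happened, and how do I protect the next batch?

Your SH3 has been proteolyzed, most likely by microbes growing in the tube, given the smell. The lower bands are fragments, and the sharp peaks near 8.2 ppm come from unstructured peptides. Protease carried over from purification could also be contributing.

Finish the next prep with size exclusion, filter at 0.22 µm into a clean tube, and add 0.02% sodium azide, a protease inhibitor cocktail and, if nothing needs metal, 1 mM EDTA. Use fresh buffer, filter your D2O too, keep the sample at 4 °C between runs, and freeze spare aliquots.

Leave a little of the protected sample on the bench for three days and run a gel. If it still gets clipped, add an ion exchange step and use intact mass to locate the cut.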